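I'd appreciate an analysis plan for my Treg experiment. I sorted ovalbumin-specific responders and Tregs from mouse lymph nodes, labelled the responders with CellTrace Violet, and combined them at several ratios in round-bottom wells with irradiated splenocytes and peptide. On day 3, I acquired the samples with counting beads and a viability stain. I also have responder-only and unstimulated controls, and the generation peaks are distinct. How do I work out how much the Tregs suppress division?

Most people would first compare day 3 division with and without Tregs, and that is right here. A single harvest can mislead in an animal's draining node, because divided responders leave and Tregs appear to hold them back. Your cells divided in wells, which they could not leave, so your endpoint is suitable.

1. Gate live, single responders, excluding Tregs and splenocytes so that unlabelled cells are not scored as highly divided.
2. Set generation zero from the unstimulated control and fit the remaining peaks.
3. Calculate each well's expansion index, E = ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the number of cells in generation i. A value of 1 means no expansion.
4. Plot E against the Treg ratio, with the responder-only wells as the reference.
5. Show bead-based responder counts and viability alongside it, to see whether death contributes to any loss.

If expansion and counts fall as Tregs increase while viability stays similar, report suppression of proliferation in culture. Use independent cell preparations as your biological replicates.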